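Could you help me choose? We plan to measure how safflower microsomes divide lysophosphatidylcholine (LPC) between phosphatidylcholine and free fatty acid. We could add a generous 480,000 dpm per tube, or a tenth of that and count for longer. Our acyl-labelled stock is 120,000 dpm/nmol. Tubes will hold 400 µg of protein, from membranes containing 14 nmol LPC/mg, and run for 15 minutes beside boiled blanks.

Most people would worry about fatty acid contaminating the stock, but your boiled blanks let you subtract that.

Choosing ten times more of a reactant does resemble a familiar mistake, in which a process is driven past its optimum and gives less of the wanted product. In these membranes, LPC far above the native pool can, for unknown reasons, yield mainly fatty acid and hide transacylation to phosphatidylcholine.

That requires an excess of molecules, however, and you have none. Your larger addition is 480,000 divided by 120,000, or 4 nmol, while the membranes bring 5.6 nmol. You are already slightly below the pool, where this assay belongs.

Use the full 480,000 dpm. Work up the results normally, counting diacylglycerol with the phosphatidylcholine from which it probably comes. For absolute amounts, allow for the unlabelled pool by using 4/9.6 of the stock specific activity, or 50,000 dpm/nmol.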